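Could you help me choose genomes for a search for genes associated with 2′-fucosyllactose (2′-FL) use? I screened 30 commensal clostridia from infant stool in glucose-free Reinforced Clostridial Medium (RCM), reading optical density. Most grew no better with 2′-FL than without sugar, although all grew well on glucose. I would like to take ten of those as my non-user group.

Your non-users were defined by growth in RCM alone, which can hide 2′-FL use despite good glucose controls. Hidden users would blur your gene associations.

First look for a GH95 fucosidase that is predicted to be secreted or accompanied by a fucosyllactose transporter. Either makes the medium suspect. Then retest for 48 hours in RCM and yeast-Casitone medium with 1% 2′-FL, no-sugar controls and a known user, checking residual sugar by thin-layer chromatography. Choose only strains that leave it intact in both. Evidence for masking covers one species, so your negatives may hold.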